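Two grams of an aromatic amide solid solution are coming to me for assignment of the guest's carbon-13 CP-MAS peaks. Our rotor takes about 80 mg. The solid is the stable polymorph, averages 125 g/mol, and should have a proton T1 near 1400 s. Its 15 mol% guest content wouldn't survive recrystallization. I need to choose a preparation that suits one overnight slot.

Running short of material is the usual fear with a dilute component, but I could fill the rotor many times over.

The scarce thing is repetitions. Any signal that has to be averaged out of noise is limited by how soon its source is ready again. Here the protons require about half an hour per scan, giving me perhaps 25 scans by morning. I'd probably come away with host assignments and gaps for the guest.

My instinct says a paramagnet would have to be crystallized into the lattice to help. For a solid like this, that instinct can be wrong. Copper(II) chloride milled in dry can reduce T1 to about a second without altering the polymorph, probably because magnetization passes from proton to proton until it reaches copper.

For 200 mg of sample, 1.6 mol% comes to 3.5 mg of anhydrous CuCl2. I'll take a diffraction pattern first, ball-mill the mixture at 30 Hz for half an hour, and confirm that no peaks have moved or appeared and no halo has grown. Saturation recovery comes next, with logarithmic delays from 0.01 to 30 s and a few far longer ones to catch undoped regions. The overnight recycle delay will be 1.3 times the T1 I find.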